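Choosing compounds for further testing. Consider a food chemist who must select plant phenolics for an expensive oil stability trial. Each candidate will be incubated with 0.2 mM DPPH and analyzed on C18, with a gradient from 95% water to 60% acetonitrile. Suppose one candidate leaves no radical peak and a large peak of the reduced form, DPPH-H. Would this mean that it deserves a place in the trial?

An antioxidant and a water-rich, unbuffered C18 gradient can produce the same chromatogram, since both convert DPPH to DPPH-H. Conversion during the run is variable and can remove even a 1 mM radical peak. The supposed result therefore cannot justify selection by itself.

To distinguish the two, fresh DPPH is injected alone at 0.2 mM under the gradient and under isocratic 60% acetonitrile, at unchanged flow and volume. Acetic acid is omitted because it degrades the radical. Similar areas and ratios clear the existing concentration. Less radical at 517 nm with more DPPH-H at 330 nm implicates the gradient.

The chemist then injects 0.5–2.5 mM DPPH under the gradient to find where the radical/DPPH-H ratio plateaus, excluding detector saturation. This occurs near 2 mM for 20 µL methanolic injections on Zorbax Eclipse XDB-C18, while other systems need their own check. For that onset, a final 2.5 mM is tried first and the comparison repeated. The candidate should advance only if it still lowers the radical peak against a same-gradient DPPH-only control.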